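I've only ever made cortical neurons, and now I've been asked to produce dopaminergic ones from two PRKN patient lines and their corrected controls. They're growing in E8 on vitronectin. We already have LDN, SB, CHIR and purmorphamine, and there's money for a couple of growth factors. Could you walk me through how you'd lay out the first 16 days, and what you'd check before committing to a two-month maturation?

I'd use floor plate patterning, buying FGF8b and BDNF, plus GDNF for maturation if affordable.

- On day 0, seed about 10,000 cells/cm² on laminin-111 or Geltrex in N2 medium, with Y-27632 for 48 hours.
- Until day 9, give 100 nM LDN, 10 µM SB, 0.5 to 1 µM purmorphamine and CHIR. First titrate CHIR from 0.6 to 1.2 µM in all four lines, since it sets regional identity.
- On day 9, switch to 100 ng/mL FGF8b, but keep purmorphamine until day 16, since stopping early can leave EN1 low despite widespread FOXA2. The gain is uncertain without SHH protein, so compare with day 9 withdrawal during your titration.
- On day 11, replate at 800,000 cells/cm² with Y-27632 in Neurobasal/B27 without vitamin A, containing purmorphamine, FGF8b, 20 ng/mL BDNF and 200 µM ascorbate.

At day 16, look for over 70% FOXA2/LMX1A double-positive cells, widespread OTX2, mostly EN1/LMX1A double-positive cells and minimal PAX6, matched within each patient/control pair. Freeze spare progenitors then.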